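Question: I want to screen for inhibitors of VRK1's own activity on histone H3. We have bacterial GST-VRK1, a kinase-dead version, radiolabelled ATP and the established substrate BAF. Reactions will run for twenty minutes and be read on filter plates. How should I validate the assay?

Best answer: Your screen lets a fusion speak for the native enzyme. Anything appended to a protein can block contacts or supply new ones, affecting one partner while sparing another. A FLAG tag on a peptide, for instance, can stop one ring-forming enzyme from modifying it, possibly through charge, while another enzyme copes.

With VRK1 the error happens to run the other way, for unknown reasons, so you could be screening against an activity that depends on GST.

The fusion preparation can reproducibly radiolabel H3 when untagged kinase doesn't detectably do so. Normal BAF labelling, a silent dead mutant and matching GST-based papers won't expose this. Cleave half a batch, remove GST and protease, and mock-treat the rest. Assay both on H3 and BAF at equal molarity, within the linear range. Screen on H3 only if the H3-to-BAF ratio survives cleavage.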